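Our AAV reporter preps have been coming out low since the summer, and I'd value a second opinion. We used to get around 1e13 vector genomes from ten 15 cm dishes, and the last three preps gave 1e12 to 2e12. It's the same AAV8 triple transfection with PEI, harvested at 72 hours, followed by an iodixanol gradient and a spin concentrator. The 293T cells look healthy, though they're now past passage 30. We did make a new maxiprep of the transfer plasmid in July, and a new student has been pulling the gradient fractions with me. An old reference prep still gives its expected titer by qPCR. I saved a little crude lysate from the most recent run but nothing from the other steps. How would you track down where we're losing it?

I'd suspect the July maxiprep first, particularly ITR deletion, followed by fraction collection and then the cells.

Start by titering the saved lysate after DNase and proteinase K treatment, at two or three dilutions, and calculate back to the whole harvest. Around 1e13 or more means you are losing it in purification, while a few times 1e12 points to production.

- Digest the maxiprep with SmaI, which cuts within the ITRs, alongside the old prep if available. Missing cuts suggest deletion. If so, screen fresh colonies in a stable strain at 30 °C and recheck the final maxiprep.
- If the lysate is good, check the pull together. Puncture just below the 40/60% interface, bevel up, and collect the clear 40% layer, stopping short of the protein band. Also prerinse the concentrator and include 0.001% Pluronic F-68 to limit sticking.
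- If the lysate is low but the plasmid is intact, thaw early-passage cells and make fresh PEI. Look for at least 70% transfection with a GFP plasmid.

Before another full prep, compare the July and a known good plasmid in old and fresh cells in a six-well plate, titering crude harvests. Next time, keep an aliquot from every step, including the medium. AAV8 releases plenty of vector there, which you can recover by PEG precipitation.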